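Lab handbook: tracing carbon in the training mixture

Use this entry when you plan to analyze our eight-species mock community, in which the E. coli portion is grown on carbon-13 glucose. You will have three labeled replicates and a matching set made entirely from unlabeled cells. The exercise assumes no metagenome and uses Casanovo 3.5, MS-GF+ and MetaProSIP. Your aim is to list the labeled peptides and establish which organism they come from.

Step 2 has the greatest bearing on whether a label is credited to the right sequence.

1. Run Casanovo on the unlabeled set. Database material should contain at most 5% carbon-13, because de novo sequencing fails on peptides containing 25–99%.

2. Keep only predictions scoring above 0.99, and do this before any search. It may feel safer to include most predictions and let false discovery control clean up. However, a permissive database contains variants with the same mass as E. coli reference peptides, and these outscore the references and capture their spectra. The variants are probably misread sequences, although this has not been proved. Raising the cutoff removes mostly non-reference entries and lets the spectra return to E. coli sequences.

3. Write the retained sequences, without duplicates, to a FASTA file. Do not add lower-scoring predictions to make it larger. Compared with 0.95, you will lose some good peptides but finish with about a tenth more labeled reference matches.

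4. Search the replicates with MS-GF+ and apply a 1% spectrum-level false discovery rate. This controls the acceptance of matches, but it does not reinstate a peptide that came second.

5. Run MetaProSIP on the accepted identifications to measure incorporation.

6. Match the labeled peptides to the reference proteins, and report those found in at least two samples. A total of labeled spectra is insufficient, since a spectrum can count as labeled under either a variant or a reference sequence.

7. When moving from this exercise to real samples, also use a matching genome-derived database if you have one. The two databases find similar numbers of labeled peptides, and each finds some that the other misses.

8. If you searched a loose database by mistake, go back to step 2. Deleting variants from a file of top matches cannot bring back the displaced peptides, and rescoring is an unproven remedy. Rebuild above 0.99 and search again.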